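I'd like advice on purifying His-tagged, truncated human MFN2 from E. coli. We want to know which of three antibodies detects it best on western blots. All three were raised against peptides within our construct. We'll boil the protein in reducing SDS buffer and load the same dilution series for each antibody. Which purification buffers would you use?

The obvious concern with a truncation is losing an epitope, but yours includes all three peptides.

A protein can also bring a ligand along from its host, so that supposedly untreated material is already treated and later additions seem feeble. MFN2 does this in ordinary GTPase buffers, emerging with bacterial nucleotide and mostly as dimer. That's why binding studies need 1 M NaCl through Ni-NTA and 800 mM in dialysis, with magnesium withheld until gel filtration.

But carryover can only mislead you if the readout depends on occupancy or assembly. Boiling in SDS releases nucleotide and separates these dimers, so your antibodies will meet the same unfolded chain either way.

Use the ordinary buffers, with HEPES at pH 7.5, about 400 mM NaCl and 5 mM MgCl₂ throughout. Keep everything cold, wash the Ni-NTA column with 30 mM imidazole, elute with 300 mM, and make your dilution series from that one batch.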